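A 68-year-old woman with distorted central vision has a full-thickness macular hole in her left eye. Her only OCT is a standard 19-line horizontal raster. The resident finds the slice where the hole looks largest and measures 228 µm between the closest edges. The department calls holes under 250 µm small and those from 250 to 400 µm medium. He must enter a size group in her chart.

**1. Which group is more likely, and why?**

Medium is more likely. A hole is sized at its waist along its widest meridian, and horizontal slices miss that meridian about three times out of four. Adding the usual 45 to 50 µm for a standard raster gives roughly 275 µm. A dense volume would probably warrant a smaller addition.

**2. How can he settle it?**

He should obtain about 24 radial sections, manually centered on the hole, while her right eye holds a fixation target. From a well-centered set displayed at 1:1 µm, he takes the section showing the widest hole. Its shortest gap, parallel to the pigment epithelium and excluding any operculum, is the answer and needs no correction.

**3. What should he chart until then?**

He should write "228 µm on horizontal raster, probably medium." The estimate could easily be off by 60 µm in one eye, and protocols based on horizontal scans need the raw number. The correction also has a narrow evidence base, which his department can check by averaging radial-minus-horizontal differences in its own patients.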